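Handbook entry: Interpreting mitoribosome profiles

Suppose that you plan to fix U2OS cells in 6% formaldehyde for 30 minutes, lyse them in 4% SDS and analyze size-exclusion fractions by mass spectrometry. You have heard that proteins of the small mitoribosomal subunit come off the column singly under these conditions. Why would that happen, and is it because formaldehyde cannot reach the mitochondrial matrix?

The 28S proteins do elute as monomers in this preparation, as do most Complex I proteins. The likely reason is that they acquire too few crosslinks to withstand SDS, but this is unproven. Heavily crosslinked material could instead be lost when the lysate is cleared. Both complexes lie in or face the matrix, yet whether location matters is unsettled. MICOS, in the inner membrane, stays together, so the failure does not extend to all mitochondrial complexes.

1. Do not score late 28S peaks as free protein in the cell, because this preparation gives monomers even from cells with assembled mitoribosomes.
2. Test any other target by blotting fixed and unfixed SDS lysates with crosslinks intact. Look for a shift to high mass, since one complex cannot vouch for another.
3. To look for losses, heat aliquots from before and after spinning and filtering at 95 °C for 30 minutes, then blot them. Reversing the crosslinks lets you compare total amounts.
4. For the 28S subunit, extract unfixed cells natively and run native size-exclusion chromatography, because it resolves well as a complex that way.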